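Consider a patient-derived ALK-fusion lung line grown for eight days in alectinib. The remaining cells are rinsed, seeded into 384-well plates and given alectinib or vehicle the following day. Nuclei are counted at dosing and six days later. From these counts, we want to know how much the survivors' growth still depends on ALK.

The usual calculation divides treated counts by vehicle counts, which assumes that vehicle cells have active ALK. However, suppression can continue after alectinib is rinsed away.

Let U be the final count with ALK active and T the count on drug. The desired viability is V = T/U. If lingering inhibition reduces the vehicle count by a fraction b, we observe

V_observed = T/[U(1 − b)] = V/(1 − b).

For illustration, V = 0.6 and b = 0.25 give 0.8, overstating tolerance. Growth-rate correction inherits the same control.

These counts cannot separate V from b, and typical values of b are unknown. We therefore need a control with verified ALK activity. Measure r, the phospho-ALK/total ALK ratio, at dosing, at readout and on days 0, 1, 3, 7 and 15 after rinsing. Scaling between inhibited and untreated cells gives

R = (r_rinsed − r_on-drug)/(r_parental − r_on-drug).

R identifies when to assay, but does not give b. Because tolerance decays off drug, rechallenge when R first nears one. Include parental, continuously treated and freshly rinsed cells, and report changes from starting counts beside the ratios.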